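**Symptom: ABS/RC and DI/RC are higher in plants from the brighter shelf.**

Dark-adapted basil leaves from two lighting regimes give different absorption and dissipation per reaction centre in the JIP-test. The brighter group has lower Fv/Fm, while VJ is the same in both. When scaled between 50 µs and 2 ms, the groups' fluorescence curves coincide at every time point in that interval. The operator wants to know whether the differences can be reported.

**Diagnosis:** Lighting can produce false flux differences when it changes energy transfer between PSII units. Such a change appears as unequal curvature in the early rise. Here the scaled curves coincide and VJ matches, so the curvature constant C is equal in both groups. Multiplying by the connectivity factor, 1 + C, would leave their ratios untouched.

**Action:** Run the usual tests and report the standard fluxes. Explain that trapping per centre is unchanged, and that the higher calculated absorption and dissipation follow from the lower Fv/Fm.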